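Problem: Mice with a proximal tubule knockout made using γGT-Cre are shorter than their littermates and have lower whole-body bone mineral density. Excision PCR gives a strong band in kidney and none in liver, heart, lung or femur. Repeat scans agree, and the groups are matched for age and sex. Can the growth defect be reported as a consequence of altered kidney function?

Both readouts include the spine, which the panel omits. γGT-Cre can recombine there while long bone tests negative, and malformed vertebrae can shorten a mouse and distort its density. Run excision PCR on lumbosacral spine from several mutants, inspect tails for curls, and radiograph both genotypes for wedged or fused vertebrae. If the spine is positive, mark both readouts as potentially confounded and rely on excision-negative limb bones, supported by mineral and hormone measurements. Evidence for spinal activity is limited, so check your own cross before crediting the kidney.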